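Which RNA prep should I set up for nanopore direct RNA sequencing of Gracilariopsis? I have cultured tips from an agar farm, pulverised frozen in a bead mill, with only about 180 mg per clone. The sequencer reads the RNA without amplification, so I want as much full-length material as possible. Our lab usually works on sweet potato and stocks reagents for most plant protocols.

Gracilariopsis is an agar-producing red, and that lineage decides the chemistry. Vortex the frozen powder in guanidine lysis buffer, spin it clear, add an equal volume of ethanol and purify on a silica column. A standard plant column kit also works. Expect roughly four or more times the CTAB/LiCl yield, usually more intact, probably because RNases are stopped quickly and precipitation losses are avoided. Agar alone does not justify CTAB or a specialist kit, as CTAB mainly benefits phenolic-rich browns. Few species have been tested, so check yield and integrity in triplicate first.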